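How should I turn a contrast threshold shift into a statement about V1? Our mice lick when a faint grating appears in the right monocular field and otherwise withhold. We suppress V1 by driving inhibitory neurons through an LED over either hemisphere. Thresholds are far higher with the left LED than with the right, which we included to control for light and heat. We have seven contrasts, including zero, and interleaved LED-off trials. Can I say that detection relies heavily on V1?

Best answer: You need trials with both LEDs on before you can say that. Suppressing one hemisphere may unbalance competing downstream circuits, making mice less willing to report a stimulus opposite the suppressed side and more willing to report one on the same side. Your two conditions could thus separate widely with little change in vision. Using LED-off as the reference still leaves the left LED's bias in your estimate.

Interleave left, right, both and neither at every contrast. Keep the power per site constant, and record to confirm similar suppression. For each condition, fit P(lick) = 1/(1 + exp(−(b0 + b1 × contrast))). Threshold equals −b0/b1, so it moves with either bias (b0) or sensitivity (b1).

The support for this comes mainly from small whisker experiments, and other groups' findings vary, so test it in your task. Relative to LED-off, do b0 and blank-screen licking fall with the left LED, rise with the right, and recover with both? If they do, the slope lost with both LEDs estimates V1's sensory contribution, which could be modest.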